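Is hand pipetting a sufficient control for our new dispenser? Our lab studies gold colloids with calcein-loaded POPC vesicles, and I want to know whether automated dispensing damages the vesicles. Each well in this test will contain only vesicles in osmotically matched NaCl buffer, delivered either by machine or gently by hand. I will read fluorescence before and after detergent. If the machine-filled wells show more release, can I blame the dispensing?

Yes. Your two sets of wells differ only in how the vesicles get there, so the comparison answers your question.

The attribution problem with this assay arises when particles are in the wells. Citrate-stabilised 10 nm gold and NaCl together make fluid phosphocholine vesicles leak rapidly, although each is almost inactive separately. In that experiment, a quiet saline blank cannot show that gold acts alone.

Your wells hold only vesicles and buffer. There is no gold to adsorb, aggregate or otherwise work with the salt, and what your lab adds in other experiments has no bearing on this one. Hand pipetting is the right control.

For each well, divide the fluorescence before detergent by the reading after complete lysis, which allows for differences in the amount delivered. Call the mean ratios D for the dispenser and H for hand pipetting. The extra percentage released is 100 × (D − H)/(1 − H). Run the plate in your usual saline and report that value as leakage due to automated dispensing.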